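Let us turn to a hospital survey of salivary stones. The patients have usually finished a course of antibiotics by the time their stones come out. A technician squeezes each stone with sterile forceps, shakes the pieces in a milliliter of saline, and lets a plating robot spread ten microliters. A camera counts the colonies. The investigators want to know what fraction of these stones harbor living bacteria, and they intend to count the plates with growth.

That robot samples one hundredth of the liquid. If survivors are scarce, leaving some locked inside chunks can turn two colonies into none, and the surveyed fraction falls. So make a slurry. Put the stone, buffer and metal beads in a reinforced tube, and beat once for about fifteen seconds at roughly 8,000 rpm. Such a short burst seems to liberate more cells than it destroys. The evidence is modest and comes from kidney stones, so split some specimens equally, try both preparations, and count which one finds positives the other misses.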